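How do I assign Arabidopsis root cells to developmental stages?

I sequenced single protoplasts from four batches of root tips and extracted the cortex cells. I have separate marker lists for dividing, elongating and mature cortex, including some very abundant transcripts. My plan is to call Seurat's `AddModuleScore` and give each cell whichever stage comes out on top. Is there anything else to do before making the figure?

Best answer: That figure could merge different stages under one label. Seurat's binned controls match abundant markers poorly, shifting each list's scores by a different amount.

Use Adjusted Neighborhood Scoring instead. Pool the batches, rank genes by mean log-normalized expression, and discard markers among the top 50. With a list's own genes excluded, find for each marker the 100 consecutive genes whose average is nearest its mean. In each cell, subtract those controls' mean from the marker, then average over the list. Now pick the highest stage, after confirming that each score averages near zero.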